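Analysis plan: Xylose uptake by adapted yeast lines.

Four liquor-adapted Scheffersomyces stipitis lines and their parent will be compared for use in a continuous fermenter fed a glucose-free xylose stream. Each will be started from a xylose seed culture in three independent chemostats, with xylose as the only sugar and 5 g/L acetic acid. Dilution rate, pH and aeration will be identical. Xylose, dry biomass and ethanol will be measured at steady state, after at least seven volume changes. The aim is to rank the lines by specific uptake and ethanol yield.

The analysis will produce one ranking per outcome, with no factor for seed sugar. Inoculum history is a concern when densely pitched cells are measured straight away and the intended process makes them pass from glucose to xylose under acid stress. In that setting, xylose-grown seeds can conceal improved switching. Here, sampling follows many generations on xylose, and the production feed also lacks glucose. Only induced performance matters, so the xylose seed is sufficient.

Steady state will be accepted when biomass and residual xylose are stable over successive samples. Specific uptake will be calculated as q = dilution rate × (feed xylose − residual xylose) / biomass concentration. Ethanol yield will be ethanol formed divided by xylose consumed.

Repeated samples will be averaged within each run, and the independent chemostat run will be the unit of replication. Lines will be compared with the parent by one-way analysis of variance and Dunnett's test, with 95% confidence intervals. Volumetric uptake will also be reported, since a high rate per cell can accompany poor growth. The leading lines will then be confirmed on the production stream.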